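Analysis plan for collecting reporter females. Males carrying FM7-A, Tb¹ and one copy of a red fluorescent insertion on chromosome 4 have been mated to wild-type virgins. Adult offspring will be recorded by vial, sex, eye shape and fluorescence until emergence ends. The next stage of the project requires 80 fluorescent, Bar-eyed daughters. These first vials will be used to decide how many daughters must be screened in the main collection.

The usual calculation assumes that half the daughters fluoresce, but FM7-A is an X;4 translocation, so that ratio is unsafe. Each father's unmarked fourth carries his essential X tip and rDNA. Fluorescent daughters normally miss that chromosome and may survive poorly. It might also segregate away from the Y, making them rarer still, although this is unmeasured. We will therefore estimate the fluorescent fraction among daughters alone, take its lower 95% confidence limit, L, and screen 80/L daughters. We will not seek homozygous reporter fathers, because such balancer males die.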